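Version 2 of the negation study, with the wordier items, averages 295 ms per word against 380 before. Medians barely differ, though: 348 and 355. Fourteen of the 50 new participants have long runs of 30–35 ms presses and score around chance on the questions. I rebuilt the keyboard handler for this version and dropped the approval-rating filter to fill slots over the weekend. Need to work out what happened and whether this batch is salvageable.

Those 14 almost certainly held the key down, since 30 to 35 ms matches keyboard auto-repeat. Your new handler probably accepts repeats, and dropping the filter probably admitted more people willing to exploit that. This would drag the mean down while moving the median much less.

1. Hold the key down in both versions to confirm. Fix it by ignoring keydown events where event.repeat is true and requiring a release between words.

2. Exclude all 14 and report why. The other 36 are probably usable if their accuracy is normal, but drop any trials containing similar runs. Their mean should return to around 380 ms or a little above.

3. Restore the approval filter and recruit 14 replacements, rebalancing your lists. Add an automatic flag for consecutive presses under 100 ms.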